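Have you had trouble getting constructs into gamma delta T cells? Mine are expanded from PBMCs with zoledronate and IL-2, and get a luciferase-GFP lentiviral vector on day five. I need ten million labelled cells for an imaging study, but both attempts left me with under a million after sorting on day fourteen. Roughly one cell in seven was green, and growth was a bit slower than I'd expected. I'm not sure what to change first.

I'd change the transduction first, since 14% means discarding most of your culture. If your vector is VSV-G pseudotyped, try a baboon envelope version, which generally enters gamma delta cells better. With your existing stock, compare days three, five and seven at MOIs of 5 and 20, spinning on RetroNectin at 1,000 g for 90 minutes at 32°C. Alongside, try 24 hours in an uncoated well with medium thickened to about 3 centipoise with methylcellulose. This may improve T cell transduction, though it's unproven in gamma delta cells.

Include an untransduced well. If only that grows well, suspect vector toxicity and drop any polybrene. If everything lags, screen for a donor with more Vδ2 cells, and keep cultures near one million per mL with fresh IL-2 every two days.

Count before and after sorting to check recovery. At 14% positive and 50% recovery, you need about 140 million cells going in, so scaling up is your fallback.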